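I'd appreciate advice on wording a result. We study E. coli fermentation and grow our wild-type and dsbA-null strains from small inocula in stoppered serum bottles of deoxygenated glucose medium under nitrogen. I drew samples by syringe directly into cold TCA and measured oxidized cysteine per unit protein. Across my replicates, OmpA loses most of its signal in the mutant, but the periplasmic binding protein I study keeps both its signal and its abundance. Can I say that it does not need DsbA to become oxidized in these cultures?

Yes, that reading is justified. An unchanged signal is doubtful when it comes from aerated cells, where background oxidation can supply disulfides fast enough to disguise the absence of DsbA. One would then repeat the comparison with oxygen restricted. Your cells already made their protein in deoxygenated medium under nitrogen, so that explanation does not apply. The drop in OmpA labeling also shows that your handling preserves a real defect.

Finish the analysis with the samples you have. Scale the signals to abundant cytoplasmic proteins unaffected by DsbA, and divide the wild-type label-to-protein ratio by the mutant ratio for each replicate. Report the average and its uncertainty, with OmpA beside it as the positive control. Include the abundance measurements, since they argue against a reduced pool having been lost to degradation.

You can then write that the protein reaches its normal steady-state oxidation without DsbA during anaerobic growth on glucose. Keep the words "steady-state," because this measurement does not tell you how quickly the bond forms.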